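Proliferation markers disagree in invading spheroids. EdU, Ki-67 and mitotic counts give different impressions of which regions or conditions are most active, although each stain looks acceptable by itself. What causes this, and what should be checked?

Usually the stains are all correct, but they measure different things. EdU marks S phase during the pulse, Ki-67 marks cycling and recently cycling cells, and mitotic counts capture a stage lasting under an hour. None directly measures division rate.

Check these in order:

1. Phase lengths may differ. A long G1 or recent arrest gives high Ki-67 with little EdU, while delayed mitosis raises mitotic counts without more divisions. Co-stain one sample and plot each marker against integrated DNA intensity.

2. Mitoses may be too few to compare. At a 2% index, 500 nuclei yield only ten events. Pool thousands of nuclei and compare independent experiments.

3. Depth can bias the results. Antibodies penetrate less readily than EdU and click reagents, and signal fades deeper in. Compare regions at equal depth, or use cryosections.

4. Cells move between replication and division. In invading strands, G2 cells can drift tipward, so EdU may understate divisions at the front. This may not hold in your model, so check whether the ratio of G2 cells (4N, EdU-negative, nonmitotic) to S cells rises toward the tip. Two-color FUCCI pools these phases and can hide it. Compare an immediate fix with a four to six hour chase to see where labeled cells go.

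5. Scoring may differ. Ki-67 is graded, so keep thresholds fixed, and match region boundaries, spheroid size and time since feeding.

Start with the co-stain, using a one-hour pulse of 10 µM EdU. If disagreement persists, a 24-hour label at about 1 µM estimates how many cells are cycling, and nuclear time-lapse gives actual division rates.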